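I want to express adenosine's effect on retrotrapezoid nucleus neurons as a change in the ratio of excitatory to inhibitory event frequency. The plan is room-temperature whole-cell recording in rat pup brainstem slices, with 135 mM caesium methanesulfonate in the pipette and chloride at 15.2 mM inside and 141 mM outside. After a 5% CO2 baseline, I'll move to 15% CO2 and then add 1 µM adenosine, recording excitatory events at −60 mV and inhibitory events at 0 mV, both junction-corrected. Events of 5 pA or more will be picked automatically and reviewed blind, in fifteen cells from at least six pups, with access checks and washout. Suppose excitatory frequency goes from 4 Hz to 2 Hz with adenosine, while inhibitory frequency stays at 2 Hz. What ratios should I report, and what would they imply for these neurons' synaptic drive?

This method separates the inputs by holding the cell near the reversal potential of one while recording the other. With 15.2 mM chloride inside and 141 mM outside, the Nernst potential at room temperature is about −57 mV. Glutamatergic currents reverse near 0 mV. Your voltages are junction-corrected, and caesium improves the clamp by blocking potassium conductances, so both holding potentials are about where they should be.

Could chloride events still be counted as excitatory at −60 mV? They would be inward, but with only about 3 mV of driving force. An inhibitory event of roughly 0.5 nS, which gives nearly 30 pA at 0 mV, would give under 2 pA there, well below your 5 pA threshold. Bicarbonate permeability could add a few millivolts and let an occasional large event through. However, inhibitory frequency doesn't change with adenosine, so such events would add a similar small count to both conditions and slightly understate the fall. At 0 mV, glutamatergic currents have almost no driving force, while chloride currents are outward with about 57 mV behind them. The separation is good enough for this comparison.

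So report an excitatory to inhibitory frequency ratio of 2 in 15% CO2 before adenosine (4 Hz/2 Hz) and 1 with adenosine (2 Hz/2 Hz), a 50% reduction. Use the 15% CO2 period as the reference, calculate the ratios within each cell, and summarize them allowing for cells from the same pup. Show both underlying frequencies and the washout values alongside.

A ratio of 1 means equally frequent events, which need not carry equal charge. The implication is that adenosine selectively reduces the frequency of excitatory input while sparing inhibitory input. That shifts synaptic drive away from excitation and would tend to lower these neurons' firing during hypercapnia.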